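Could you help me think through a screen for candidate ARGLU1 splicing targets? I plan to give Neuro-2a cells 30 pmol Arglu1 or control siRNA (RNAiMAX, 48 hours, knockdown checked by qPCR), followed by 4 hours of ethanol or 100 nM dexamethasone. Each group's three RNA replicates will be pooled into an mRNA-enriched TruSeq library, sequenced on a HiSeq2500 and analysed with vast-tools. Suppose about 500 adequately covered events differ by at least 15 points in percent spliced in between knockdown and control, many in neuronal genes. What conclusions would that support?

The comparison asks which splicing events shift when ARGLU1 is depleted, and a 15-point threshold is a reasonable way to select sizeable changes. The first concern is that pooling averages the three replicates but hides their variation, while read sampling adds noise of its own. Near 50% inclusion, the standard error of a difference is roughly 16 points with 20 informative reads per library, but about 5 with 200. Some marginally covered hits will therefore be false. That weakens the exact count more than the well-covered candidates, and the ethanol and dexamethasone arms provide a useful check, since hormone-independent effects should recur in both knockdown comparisons.

A second concern is attribution. Over 48 hours, depletion could alter other splicing factors, transcription or differentiation state, and the siRNA could have off-target effects. Indirect effects probably account for some hits, but they would only overturn a claim of direct regulation, which a candidate screen need not make. Off-target effects would have to dominate the response to spoil the list, and nothing described suggests that they do.

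Finally, Neuro-2a cells express many neuronal genes, and such genes are often rich in alternative exons. This alone could produce many neuronal hits, so enrichment must be judged against genes with adequately covered events in these libraries.

The result would support the conclusion that Arglu1 knockdown is accompanied by widespread splicing changes in Neuro-2a cells, yielding about 500 candidate ARGLU1-dependent events, many in neuronal genes. The design suits that purpose. It would not establish each event, direct binding, a preference for neuronal genes or an interaction with dexamethasone. The best candidates are well covered and shift in the same direction in both arms. These should be confirmed by RT-PCR on unpooled samples, with a second siRNA or rescue and a check of ARGLU1 protein.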